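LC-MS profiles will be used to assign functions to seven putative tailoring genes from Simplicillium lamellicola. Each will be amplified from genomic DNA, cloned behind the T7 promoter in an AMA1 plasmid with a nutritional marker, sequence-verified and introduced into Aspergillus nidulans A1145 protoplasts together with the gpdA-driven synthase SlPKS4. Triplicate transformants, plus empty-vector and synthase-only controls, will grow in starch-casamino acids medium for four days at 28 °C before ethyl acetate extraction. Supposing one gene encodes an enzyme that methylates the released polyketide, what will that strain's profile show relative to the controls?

For a methylated product to appear, the tailoring gene first has to be transcribed, and the promoter is the difficulty here. The T7 promoter is recognised by bacteriophage T7 RNA polymerase, which A. nidulans A1145 does not have and your plan does not supply. Fungal RNA polymerase II will not use it. AMA1 maintains the plasmid and the marker selects for it, so you can obtain healthy, sequence-correct transformants that make essentially no tailoring enzyme. Cryptic initiation or read-through might yield a little RNA, but is unlikely to support useful conversion. This affects all seven genes, while SlPKS4 should be expressed normally from gpdA.

Using genomic DNA also leaves you dependent on the host splicing Simplicillium introns correctly. Aspergillus usually handles introns from other filamentous ascomycetes, so that is a smaller, gene-specific concern to check once transcription is working. Simply adding T7 polymerase would be a poor remedy, because its transcripts would lack the normal capping and processing needed for efficient translation.

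As designed, the methyltransferase strain should look like the synthase-only control. Both will show the unmodified polyketide and any host-derived products of it, which will be absent from the empty-vector control. You should expect no gene-dependent methylated peak, and that absence would say nothing about the enzyme's function.

Reclone the genes behind a fungal promoter, such as gpdA or the starch-inducible amyB or glaA promoters that suit your medium, with a fungal terminator. Confirm spliced transcripts by RT-PCR, including a control without reverse transcriptase. With the enzyme expressed, you should see less parent compound and a new peak heavier by 14.016 Da per methyl group, usually eluting later on reversed phase and absent from both controls.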